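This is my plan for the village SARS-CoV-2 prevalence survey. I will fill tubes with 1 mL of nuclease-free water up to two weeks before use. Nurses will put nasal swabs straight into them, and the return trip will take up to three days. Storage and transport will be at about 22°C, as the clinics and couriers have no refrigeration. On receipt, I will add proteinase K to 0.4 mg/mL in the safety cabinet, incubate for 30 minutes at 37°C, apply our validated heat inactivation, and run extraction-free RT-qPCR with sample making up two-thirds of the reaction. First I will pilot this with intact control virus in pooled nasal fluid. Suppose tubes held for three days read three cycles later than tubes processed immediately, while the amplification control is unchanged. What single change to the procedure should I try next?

Three cycles means roughly eightfold less amplifiable RNA, enough to turn weak positives negative and lower my prevalence estimate. The unchanged amplification control argues against inhibitors building up during storage. Both sets of tubes get the same heating, so that alone cannot explain the gap. Adsorption to plastic is possible, but nasal proteins should occupy much of the tube wall.

Degradation fits best. The water stops being nuclease-free as soon as the swab enters, and any RNA exposed as virions deteriorate then spends up to three days with nasal RNases. My proteinase K can destroy those enzymes, but it arrives after the damage. Adding more on receipt would recover nothing, so protection has to begin at collection.

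What can I put in the tube when its contents will make up two-thirds of the reaction? Guanidinium would protect the RNA but disable the assay enzymes without an extraction. Saline might help preserve virions, but it would carry about 100 mM salt into the reaction and leave the RNases active. EDTA would bind the magnesium I need, and RNase A family enzymes require no metal anyway. A protein RNase inhibitor is compatible, but costly and doubtful after two warm weeks.

Proteinase K itself works at 22°C, and my procedure already accommodates it and heats it before amplification. It could also open virions and expose RNA before the RNases are gone, so a net benefit is likely rather than certain. It must survive storage too. It is a robust enzyme, but it can digest itself in dilute solution, and testing only fresh tubes could flatter the result.

I will move the proteinase K, at the same 0.4 mg/mL, into the tubes when I fill them, leaving the incubation and heat inactivation as they are. I will repeat the pilot with tubes aged two weeks at 22°C, alongside plain water tubes, and see whether the three-day samples now approach the original immediate reading.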